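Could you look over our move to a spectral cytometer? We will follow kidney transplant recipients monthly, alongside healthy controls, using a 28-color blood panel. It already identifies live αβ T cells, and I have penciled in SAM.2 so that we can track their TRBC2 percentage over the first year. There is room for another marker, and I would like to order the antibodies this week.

Give that slot to directly conjugated JOVI.1 for TRBC1. Unmixing cannot rescue weak binding: SAM.2 may underestimate TRBC2, even as a share of single positives. Labs report differing performance, so compare it with JX1.1 in your full panel on several controls. Keep a clone giving two crisp clusters and roughly 3% double negatives or fewer, then report TRBC2+ over all αβ cells.

Recipients need both antibodies, since TRBC1 alone can yield artificial dim populations without cancer, and tumors may lose both chains. Reserve the TRBC1-negative estimate as a fallback for healthy controls with two clean peaks.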